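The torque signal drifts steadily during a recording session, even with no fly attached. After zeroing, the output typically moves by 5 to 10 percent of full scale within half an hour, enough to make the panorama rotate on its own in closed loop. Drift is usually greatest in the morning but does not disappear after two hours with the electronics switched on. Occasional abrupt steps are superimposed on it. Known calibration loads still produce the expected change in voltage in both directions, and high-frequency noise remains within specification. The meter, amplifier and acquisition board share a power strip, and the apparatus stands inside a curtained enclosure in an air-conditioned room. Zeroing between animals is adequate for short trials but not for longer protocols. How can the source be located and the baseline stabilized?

Thermal drift is likeliest, with a poor contact or mechanical slip causing the steps. Log temperature beside the meter during these 30-minute tests.

1. Short the acquisition input. Drift implicates the board or grounding, so use differential inputs and one ground point.
2. Substitute a dummy source for the meter. New drift implicates the amplifier or its supply.
3. Reconnect the meter. If drift follows temperature, insulate it, divert the air conditioning and move lamps outside the curtain.
4. Flex cables, tap the zero potentiometer and switch nearby equipment. Repair or isolate whatever reproduces the steps, and tighten the mount.

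Leave the electronics and display on overnight, aiming for under 1 percent drift per protocol. If it persists at constant temperature, have the responsible unit serviced, and meanwhile rezero between blocks with flight stopped.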